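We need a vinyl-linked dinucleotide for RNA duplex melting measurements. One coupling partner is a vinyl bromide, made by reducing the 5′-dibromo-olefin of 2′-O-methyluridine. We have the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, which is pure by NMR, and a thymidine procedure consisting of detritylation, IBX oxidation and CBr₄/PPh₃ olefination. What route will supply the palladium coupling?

Benzoylate N3 before removing the trityl, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. Your coupling partner can only come from aldehyde that remains available for olefination. With its base unprotected, this uridine largely becomes a polar dead end, possibly because uracil attacks that aldehyde. The base therefore needs blocking before the aldehyde exists. Then detritylate, oxidize and olefinate, expecting about half the alcohol to become dibromo-olefin. Keep the benzoyl through reduction and coupling, since the oligonucleotide's final ammonia treatment removes it.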